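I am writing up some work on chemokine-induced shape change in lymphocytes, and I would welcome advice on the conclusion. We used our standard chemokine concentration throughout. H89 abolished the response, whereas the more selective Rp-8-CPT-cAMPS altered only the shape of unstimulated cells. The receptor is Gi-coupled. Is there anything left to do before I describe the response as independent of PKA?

This pattern can arise when stimulation generates enough cAMP to outcompete an Rp antagonist that was adequate at rest. Gi coupling does not exclude this: in CEM T cells, CXCL12 drives a fast, partly calcium-dependent cAMP increase.

Before attributing H89's effect to other kinases, repeat with three- to fourfold less chemokine and the same antagonist concentration. Make sure vehicle controls still respond, and measure every response from its matching unstimulated baseline. Inhibition that now appears points toward PKA. Support comes largely from one cell line, so verify with a PKA biosensor and the anchoring disruptor Ht31.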